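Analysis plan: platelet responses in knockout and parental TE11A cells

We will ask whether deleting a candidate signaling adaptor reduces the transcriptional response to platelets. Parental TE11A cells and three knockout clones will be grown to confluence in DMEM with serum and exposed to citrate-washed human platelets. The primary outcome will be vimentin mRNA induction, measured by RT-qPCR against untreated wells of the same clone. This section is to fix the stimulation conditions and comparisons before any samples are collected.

The natural first choice would be to add platelets in ordinary growth medium and compare fold changes. That would induce vimentin, but it would understate the parental response against which any loss is judged. In confluent TE11A cells in serum-containing DMEM, the calcium chelator EGTA at 2 mM strengthens this induction without shifting baseline expression. We will therefore use it by default, as follows.

1. Each run will use one platelet preparation for all genotypes, with replicate wells and matching no-platelet controls.
2. Confluent cells will receive fresh medium and then 2 mM EGTA, roughly equimolar with the 1.8 mM calcium in DMEM. We will not add a safety margin, because concentrations above 3 mM almost abolish induction.
3. Platelets will follow immediately, at about 2 × 10⁷/mL, and the EGTA will remain throughout.
4. We will rinse off the platelets and harvest RNA at 18–20 hours, since five hours is too early for vimentin.
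5. For each clone, ΔCt will be the vimentin Ct minus the reference gene Ct. Log₂ induction will be the mean ΔCt without platelets minus the mean ΔCt with platelets, in the same medium.
6. Genotypes will be compared under identical medium conditions, with baseline expression reported alongside induction.

Is this certain to work? The stronger mRNA response in parental TE11A cells can be relied on. In the knockout clones, which are new lines, the same benefit is only worth trying. The first run will therefore test each clone with and without 2 mM EGTA on one plate, using the same platelets and a no-platelet control for each condition.

We will keep EGTA for a clone if its induction rises beyond replicate scatter with an unchanged baseline. Any clone that fails this check will be compared with the parent in both media before we describe it as weakly responsive.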